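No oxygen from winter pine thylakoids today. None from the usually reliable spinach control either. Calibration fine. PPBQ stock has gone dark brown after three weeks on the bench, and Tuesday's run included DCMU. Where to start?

Start with fresh PPBQ. A dark brown stock has degraded, and without a working acceptor neither prep will evolve oxygen. Make 20 to 50 mM in DMSO or ethanol, which should be yellow, and use it at 0.3 to 0.5 mM. DCMU carryover is the next suspect, so clean the chamber, plunger, stir bar and syringes with several ethanol rinses, if the materials tolerate it, followed by plenty of water. Water alone removes DCMU poorly.

Then run spinach at 10 to 20 µg chlorophyll per mL in fresh buffer, and leave the pine until that works.

- If activity returns, carry on. To confirm the cause, try the old PPBQ in one final run.
- If it is still flat, try 1 mM ferricyanide with 5 mM ammonium chloride on a new aliquot. Activity here points back to the PPBQ, so check whether the powder has darkened too.
- If both acceptors fail, test the spinach in a clean tube with about 50 µM DCPIP in bright light, alongside a dark control. Loss of blue means PSII works, so check that the lamp is reaching the chamber, then replace the membrane and spacer, which can retain DCMU. Rinse out any calibration dithionite thoroughly too, as it consumes oxygen.
- If DCPIP stays blue, suspect the thylakoids or a shared buffer. Remake the buffers, check the pH and prepare fresh spinach.

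Once spinach works, run the pine in oxygen-free buffer. Cold-acclimated pine thylakoids can consume enough oxygen in the light to hide what they make, even with good PPBQ. Bubble nitrogen until the signal reads zero, add thylakoids in darkness, bubble back to zero for about 10 seconds, then seal and illuminate promptly. An aliquot run in air will show how much this matters for your prep.

A pine rate that is still low may be real, since winter needles strongly downregulate PSII. Check Fv/Fm on intact needles if you can. A high value with inactive thylakoids suggests extraction damage, which PVP or PEG in the grinding buffer helps prevent.

From now on, keep PPBQ in single-use aliquots, dark at −20 °C, and run DCMU last with its own syringe.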